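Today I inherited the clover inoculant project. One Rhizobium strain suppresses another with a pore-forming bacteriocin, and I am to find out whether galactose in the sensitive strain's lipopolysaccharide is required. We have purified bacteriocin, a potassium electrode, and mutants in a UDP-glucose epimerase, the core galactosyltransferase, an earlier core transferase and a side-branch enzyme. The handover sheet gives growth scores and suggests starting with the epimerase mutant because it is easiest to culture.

I should sort these strains by what each enzyme does. The epimerase supplies UDP-galactose, the two transferases build the core, and the remaining enzyme modifies a branch. Losing the galactosyltransferase should prevent attachment. Losing the epimerase might only reduce the supply, leaving plenty of receptors for a small dose. If I tested that mutant alone and saw efflux, I could wrongly dismiss galactose.

My candidate negatives are therefore the two transferase mutants, preferably one that also resists in culture. The other two are possible responders. Growth scores cannot certify any of them, since a strain can be inhibited without early efflux, or look fully sensitive despite slowed efflux.

First I will pilot every strain at the intended dose and duration. The moles to add equal molecules per cell times cell number divided by Avogadro's number. At 100 molecules per cell, five billion cells need about 0.83 pmol. That dose is borrowed from colicin N, so I must confirm that my parent responds.

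I will suspend washed, mid-log cells in 6 ml of low-salt buffer with an energy source, at their usual growth temperature. After about five minutes of potassium reaccumulation, I will wait for a stable baseline, add bacteriocin a minute later, and record every five seconds for seven minutes. Each strain also gets an untreated run.

Then I will zero the traces at addition, subtract untreated drift, and divide each initial slope by the parent's. I need at least three independent runs, and only a strain matching its untreated control counts as a non-responder.

If the epimerase mutant responds while the galactosyltransferase mutant stays flat, I will suspect residual receptor and analyse their lipopolysaccharide. I do not know that this supply mutant is leaky, because the precedent is one colicin in E. coli. That analysis comes before any conclusion.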